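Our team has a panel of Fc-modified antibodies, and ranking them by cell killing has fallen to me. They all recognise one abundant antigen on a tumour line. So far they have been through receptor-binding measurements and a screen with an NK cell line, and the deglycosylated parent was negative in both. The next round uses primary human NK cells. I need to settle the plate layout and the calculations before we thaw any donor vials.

Changing effectors means my negative control has to prove itself again. Primary cells need far less antibody than a cell line does, so activity that lay beyond the screen's range could now appear. A deglycosylated parent may be a couple of hundred times less potent yet still deliver over a third of the parent's lysis at 1 µg/ml. Evidence across antibodies is thin, so I must measure ours.

The key decision is to reserve antibody-free wells of effectors and targets as my baseline. Subtracting the deglycosylated signal could make the whole panel look weaker than it is.

I will rest CD56+ cells overnight and use five per target for three hours. Every donor gets every antibody, deglycosylated included, across tenfold dilutions from 1,000 to 0.0001 ng/ml. After scaling release between spontaneous and maximum, I will deduct baseline lysis, fit four-parameter logistics and compare potency and maxima within donors. Unfinished curves get a top-dose value and a shift at matched lysis.

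I will keep the cell-line results too, since primary cells may hide modest improvements.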